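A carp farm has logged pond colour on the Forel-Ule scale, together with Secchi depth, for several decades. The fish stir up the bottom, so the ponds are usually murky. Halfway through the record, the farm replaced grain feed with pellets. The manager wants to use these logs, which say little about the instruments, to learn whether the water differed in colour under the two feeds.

Comparing colour before and after the feed change assumes that staff could always record the same classes, which a range check cannot establish.

Let C be the true class. With both the Forel (1-11) and Ule (12-21) sets, the reading is about C. With Forel alone, it is blank or at most 11. Class 17 water therefore reads at least six classes too low, and acquiring Ule mimics browning.

Secchi depth does not depend on the comparator, so it supplies a test. Let n count a year's samples at about 2 m or less, and let p be the share of comparable samples reaching 12 in full-scale years. Both sets should yield about n × p high readings, whereas Forel alone yields zero.

It follows that almost none, when n × p is large, indicates probable capping even without documentation. Exclude such periods whole, keeping years from when Ule classes appear consistently. If that removes the grain years, compare Secchi depths instead.

Green blooms can be murky without reaching 12, and the supporting evidence is limited and coastal. Check by matching pond, season and Secchi depth across periods.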